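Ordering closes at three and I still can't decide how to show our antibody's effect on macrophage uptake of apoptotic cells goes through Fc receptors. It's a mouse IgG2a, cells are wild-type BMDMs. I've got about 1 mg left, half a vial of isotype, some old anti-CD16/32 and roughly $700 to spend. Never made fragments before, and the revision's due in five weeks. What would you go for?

I'd deglycosylate the antibody and back that up with Fc receptor blockade. Order PNGase F suitable for native digestion, fresh azide-free, low-endotoxin anti-CD16/32, and more isotype if the money stretches. Removing the Fc glycan greatly reduces Fc gamma receptor binding while preserving bivalent antigen binding, and it's easier than a first attempt at fragments. Avoid EndoS here, because mouse IgG2a can retain activity after it.

Digest about 200 µg at 37°C overnight or longer, following the supplier's non-denaturing protocol, alongside a mock digest without enzyme. Pilot 20 µg first, since native IgG needs more enzyme. Look for a complete heavy chain shift of roughly 2 to 3 kDa on a reducing gel, clean up both samples identically, and confirm by flow that they bind apoptotic cells equally.

Then compare isotype, mock-treated antibody and deglycosylated antibody, each with and without 10 µg/ml blocker added 20 to 30 minutes beforehand. If the antigen is on the apoptotic cells, coat and wash them first. Use heat-inactivated serum or none, because deglycosylation can also affect complement. Losing the enhancement with both approaches across three BMDM preparations makes a good case. Blockade alone may be partial, because IgG2a also uses Fc gamma RI and RIV.

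If the reviewer explicitly asked for F(ab')2, spend the money on a small pepsin kit instead, and check carefully for leftover intact IgG. If a neighbour can give you FcR gamma chain knockout bones, take them, since that's the strongest test and costs about a week of culture.

Start marrow this week either way. That leaves weeks two to four for repeats and the last for writing.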